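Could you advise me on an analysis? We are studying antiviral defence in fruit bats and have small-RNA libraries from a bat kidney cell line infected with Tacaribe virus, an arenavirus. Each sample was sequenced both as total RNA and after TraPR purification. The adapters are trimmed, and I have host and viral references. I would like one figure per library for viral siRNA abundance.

Look at your commonest viral reads before counting by size. In the related virus LCMV, segment 5′ ends produce 20-nt RNAs whose first base is a non-templated G. These appear largely independent of Dicer, pass through TraPR, and have 21-nt relatives that get mistaken for siRNAs. That evidence covers only one virus, so yours needs checking.

Map 18–32-nt reads to host and virus together, using complete segment ends and local alignment, since end-to-end alignment can lose or disguise the G. Allow three soft-clipped bases, add them back to the length, and count multimappers once. Then rank reads by abundance and inspect all four termini. The extra G shows as a trailing C in reverse-strand records, and will not be clipped if your reference already contains it.

If you find this family, give it its own column. Divide the remaining 21–23-nt reads by host miRNA reads, multiply by a million, and repeat with the family restored. Keep all other terminal reads, which may include many real Dicer products. Unless both strands peak near 22 nt, call your figure candidate siRNA-sized reads.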